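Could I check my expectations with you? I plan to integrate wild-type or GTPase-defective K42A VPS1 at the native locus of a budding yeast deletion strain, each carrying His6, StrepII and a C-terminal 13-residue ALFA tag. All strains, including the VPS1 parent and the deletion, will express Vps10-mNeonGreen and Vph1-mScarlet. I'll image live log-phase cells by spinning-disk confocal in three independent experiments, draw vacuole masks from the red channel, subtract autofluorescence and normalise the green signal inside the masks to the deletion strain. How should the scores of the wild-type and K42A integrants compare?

Let's start with what puts green into our masks. Vps10 normally cycles between Golgi and endosomes. Without functional Vps1, recycling fails and it reaches the vacuole, where its fairly protease-resistant fluorophore accumulates. Trafficking takes roughly minutes to tens of minutes, against a doubling time near 90 minutes, so our stable integrants should be at steady state.

Could the tags alone disable Vps1? We're adding 27 residues plus linkers, roughly 3.5 kDa on a 79 kDa protein, compared with 27 kDa for a fluorescent protein. Bulky fusions can hinder dynamin assembly, but to erase our contrast these short peptides would have to remove most of the activity. That is unlikely at native expression, and comparing the wild-type integrant with the untagged parent measures any partial loss directly.

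Could the vacuole hide the signal? The pKa of mNeonGreen is about 5.7 and vacuolar pH is roughly 5.5 to 6, so we might lose around half the luminal fluorescence. That leaves a usable signal, and the deletion and K42A should be dimmed similarly, preserving our ranking.

So we expect K42A to score near the deletion's value of 1, because it cannot support the GTP-driven membrane fission needed for sorting. The wild-type integrant should score clearly lower, close to the parent, though above zero because of normal Vps10 turnover and nearby puncta. With no wild-type copy for K42A to interfere with, we have little reason to expect it to be much worse than the deletion.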